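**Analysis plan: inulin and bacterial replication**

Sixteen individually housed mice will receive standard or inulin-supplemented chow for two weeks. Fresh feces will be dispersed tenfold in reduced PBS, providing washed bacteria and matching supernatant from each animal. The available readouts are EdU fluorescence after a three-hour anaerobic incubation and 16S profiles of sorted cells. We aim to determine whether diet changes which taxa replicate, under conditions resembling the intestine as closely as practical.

**Medium.** Cells will be labeled with 20 µM EdU at 37°C in equal volumes of matching supernatant and reduced BHI with hemin. Supernatant alone would be expected to leave virtually all cells unlabeled, making the diets indistinguishable. The mixture typically performs like pure broth.

**Pilot.** Because that ratio has limited support, from healthy mice in one laboratory, we will test 0, 25, 50, 75 and 100% broth for each diet. We will adopt the lowest proportion that approaches pure-broth labeling in both. Signal confined to pure broth will prompt a review of the medium.

**Outcomes.** Each mouse's labeled fraction will be its positive proportion of DNA-stained cells minus that of its clicked no-EdU control. Pilot fractions will determine sorter bookings. We will sequence starting, incubated, positive and sheath-fluid samples, calculate enrichment relative to the incubated sample, and compare diets with mice as replicates.

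**Interpretation.** Differences will be reported as replication potential in the chosen medium, without claiming intestinal growth rates. Missing taxa will remain uninterpreted unless shown to incorporate EdU.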